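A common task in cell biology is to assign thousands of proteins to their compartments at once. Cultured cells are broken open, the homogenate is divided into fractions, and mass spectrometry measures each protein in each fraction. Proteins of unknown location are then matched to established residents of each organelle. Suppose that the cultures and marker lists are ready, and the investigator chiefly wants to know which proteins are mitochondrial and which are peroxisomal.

Lyse gently, collect nine pellets at forces rising to 120,000 × g, and keep the supernatant. Although the pellets are mixed, the two organelles can give clearly different profiles, probably because sedimentation scales with diameter squared. An 8–18% equilibrium iodixanol gradient may resolve them less well, although in mouse liver, pelleting followed by denser iodixanol works well, with peroxisomes banding denser. Expect stepped pelleting to struggle most with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. This guidance rests on one human line and laboratories differ, so check marker profiles in a pilot.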